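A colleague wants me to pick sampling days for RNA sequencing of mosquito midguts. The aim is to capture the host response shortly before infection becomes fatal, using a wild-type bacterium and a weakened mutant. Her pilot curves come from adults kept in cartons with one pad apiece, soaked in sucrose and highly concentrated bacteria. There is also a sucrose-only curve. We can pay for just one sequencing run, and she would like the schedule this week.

Normally I would sample just ahead of each median death time, but these medians mix infection with a lack of clean water. We could end up sequencing thirsty mosquitoes and calling it a response to lethal infection. The sucrose curve offers no correction, because those animals had a clean drink. Shifting both dates equally will not work either. Water might delay death by a few days for the wild type, while the mutant's hosts might live as long as controls. Evidence for how much is sparse, so we need a fresh pilot.

I will split one cohort so that each strain and the control have cartons with and without a separate pad of sterile water, refreshed daily. Exposed cartons will receive no clean sugar. Spare cartons will supply about six guts per group for plating at 24 to 48 hours, and more later, in case water lowers intake or allows clearance.

For each treatment, the watered median minus the unwatered median will show how far the old schedule was displaced. I will choose dates from the watered curves and house the sequencing animals that way. If the mutant causes no excess deaths there, I will sample it on the wild type's dates.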